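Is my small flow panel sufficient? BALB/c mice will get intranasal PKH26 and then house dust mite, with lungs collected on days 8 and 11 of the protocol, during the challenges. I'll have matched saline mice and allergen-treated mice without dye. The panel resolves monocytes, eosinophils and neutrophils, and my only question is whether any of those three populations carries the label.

Yes, it is sufficient. Checking only those populations misleads when their negativity is taken to show that the dye is confined to macrophages, because the dendritic cell gate turns positive for a while during challenges. You are asking only about the three populations themselves, and a signal elsewhere does not alter that answer.

Gate each by its markers, set its threshold from the same population in your dye-free allergen mice, and report positive counts and fractions. Expect all three to be essentially negative. Run the panel as designed.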